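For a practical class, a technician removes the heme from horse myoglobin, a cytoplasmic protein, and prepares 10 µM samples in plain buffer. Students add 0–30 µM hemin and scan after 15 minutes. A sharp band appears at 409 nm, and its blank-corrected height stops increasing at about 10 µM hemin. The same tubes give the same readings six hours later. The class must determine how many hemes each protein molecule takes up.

**1. How do these spectra arise?**

Hemin entering the empty pocket acquires a defined environment, which turns its broad absorption into a sharp Soret band. Once the pockets are full, extra hemin contributes only the absorbance that the matching blank removes, so the corrected signal flattens.

**2. Is there reason to distrust a 15-minute reading without reductant?**

There is none here. Such readings mislead when binding is slow or favored by reducing conditions, as can happen with TANGO2-family proteins. An absent or creeping peak then calls for several hours of observation with and without dithiothreitol. These tubes already had a sharp band at 15 minutes, and six more hours changed nothing. The students can use their original readings.

**3. How should they calculate the answer?**

They should plot corrected absorbance at 409 nm against total hemin, draw lines through the rising and flat portions, and divide the hemin concentration at the intersection by the protein concentration. Dividing 10 µM by 10 µM gives one heme per molecule, as expected for myoglobin.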